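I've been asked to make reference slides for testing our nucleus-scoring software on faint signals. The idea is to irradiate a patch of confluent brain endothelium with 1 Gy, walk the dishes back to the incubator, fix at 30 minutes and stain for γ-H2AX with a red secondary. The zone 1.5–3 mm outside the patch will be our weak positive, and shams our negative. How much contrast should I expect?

Bystander scores run only about 4–12 percentage points above sham even at their peak, 3–5 hours after exposure, so at 30 minutes I expect little at best. And that walk agitates the medium just as the response is developing. Wherever cells renew a message by secreting into their immediate surroundings, its progress can depend on those surroundings staying put. Mixing may leave too little at the surface to set off the next cell.

Here the message is probably ATP and its companions, gathering above the monolayer within minutes. I might have guessed that sloshing would deliver more to my distant zone, but the limited evidence in these cells points the other way: moving dishes can reduce damage millimetres out. My weak positive could end up close to my negative, and I'd blame the software for missing something that was barely there.

I should expect carried dishes to give less contrast than undisturbed ones, by an amount I can't calculate. I'll book the irradiator for the whole half hour, keep the dishes warm and untouched in their original medium, and fix them on the spot, shams included. Before calling any slide a reference, I'll confirm its excess over sham by counting foci at high magnification.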